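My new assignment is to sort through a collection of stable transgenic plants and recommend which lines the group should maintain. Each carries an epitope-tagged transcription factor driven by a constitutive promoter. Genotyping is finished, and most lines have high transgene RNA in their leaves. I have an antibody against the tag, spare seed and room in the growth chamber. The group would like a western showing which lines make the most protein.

Leaf punches would be easiest, but the promoter only takes care of transcription. Leaves may destroy this factor as they make it, while the tissues it normally works in let it build up. I could throw away good lines that way, and no lysis buffer would bring back what was already gone.

So I need to know where and when the endogenous gene peaks, from an atlas or from qPCR on wild-type organs. That is only a lead, since the evidence behind it is narrow. I will check it by blotting that tissue next to leaves from a couple of lines, with nontransgenic counterparts and transfected protoplasts as controls. I should sow spares in case sampling kills plants.

If RNA-rich leaves come up empty, I will expose their living protoplasts to 50 µM MG132 or DMSO and collect at zero, two and four hours. Signal confined to the inhibitor samples would implicate the proteasome.

Then I can compare stage-matched plants in whichever tissue proved dependable, leaves included. Whether the fusion functions will need its own complementation test.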